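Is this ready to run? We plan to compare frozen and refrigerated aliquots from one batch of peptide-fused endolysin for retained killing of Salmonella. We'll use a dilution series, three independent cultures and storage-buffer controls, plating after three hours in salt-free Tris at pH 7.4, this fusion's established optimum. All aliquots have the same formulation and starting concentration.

You're comparing samples under a single condition, which can shortchange any that prefer another. Glial cells, for example, make few dopamine neurons in a conversion medium used for fibroblasts. Among endolysins, an unfamiliar fusion can seem inactive in your Tris yet kill in HEPES or at pH 8.0, which is why new candidates need buffer, pH and time varied together.

That bias, however, requires candidates with different working ranges. Yours are portions of one protein, tested where it is known to work best, with the same carryover into each tube. A loss of killing there is the storage effect you want to measure. Go ahead in your single buffer, and compare log reductions against the controls across the dilution series.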